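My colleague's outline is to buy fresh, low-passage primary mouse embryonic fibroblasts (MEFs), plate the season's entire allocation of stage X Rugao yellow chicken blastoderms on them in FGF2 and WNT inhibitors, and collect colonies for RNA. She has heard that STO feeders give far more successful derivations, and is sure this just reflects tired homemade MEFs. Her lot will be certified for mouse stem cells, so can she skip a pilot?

Buying better MEFs is the first thing most people would try, but it is not a known fix. The weakness could lie in particular preparations, or MEFs could be inherently unsuited to these cultures. A certificate for mouse cells cannot settle that. She risks getting colonies from about one embryo in ten, when STO gives them from most or all, and using two WNT inhibitors will not rescue the MEF cultures.

She should plan around inactivated STO, with avian knockout serum replacement medium containing 2 µM IWR-1, 2.5 µM XAV-939 and 4 ng/mL FGF2. RNA should be collected early, since the cells slow and start differentiating after about six passages.

To qualify the purchased lot, she should pool spare blastoderms and seed one embryo's worth per well on each feeder, matching the medium and live feeder density. Colonies can be scored in two to three days. Good growth on both clears her MEFs. Failure on both calls for examining feeder preparation, medium, embryos and handling. Until her lot matches working STO, the season's embryos should go on STO.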